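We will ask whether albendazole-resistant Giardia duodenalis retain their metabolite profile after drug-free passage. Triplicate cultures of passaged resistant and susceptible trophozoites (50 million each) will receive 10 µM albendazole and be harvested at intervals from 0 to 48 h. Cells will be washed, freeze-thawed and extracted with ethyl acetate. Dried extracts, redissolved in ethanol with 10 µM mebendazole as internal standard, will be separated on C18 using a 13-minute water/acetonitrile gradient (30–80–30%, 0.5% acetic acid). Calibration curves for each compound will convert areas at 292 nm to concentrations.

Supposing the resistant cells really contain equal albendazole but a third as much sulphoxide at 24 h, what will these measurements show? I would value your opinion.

The sulphoxide is considerably more polar than albendazole and will elute well before it on C18, while separate calibration curves account for their different absorbances. Mebendazole added after extraction corrects for injection variation but not recovery. However, each compound's fractional loss should be similar in both lines and cancel in the comparison.

Could cell material absorbing at 292 nm distort the peaks? It would have to enter ethyl acetate, co-elute with an analyte or the standard, and contribute substantially to its area. The main cellular absorbers, proteins and nucleic acids, stay in the aqueous phase or at the interface, most lipids absorb weakly at this wavelength, and polar carry-over elutes near the solvent front. The 0 h samples would also expose any sizeable background at the sulphoxide position. Interference is therefore unlikely to obscure a threefold difference.

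At 24 h, the measurements should show similar albendazole concentrations in both lines and roughly a third as much sulphoxide in the passaged resistant cells, within replicate scatter.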